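An oxygenase assay is meant to reveal what an enzyme makes. When the product contains an oxygen–oxygen bridge, the customary iron supplement can leave an isomer in its place, probably because free iron opens the bridge. The enzyme is then credited with the wrong reaction.

Protein labelling has a comparable trap. When the target cysteine is blocked, dye left overnight attaches to amines, giving a fluorescent but wrongly labelled probe. Both procedures deliver a plausible substitute for the thing sought.

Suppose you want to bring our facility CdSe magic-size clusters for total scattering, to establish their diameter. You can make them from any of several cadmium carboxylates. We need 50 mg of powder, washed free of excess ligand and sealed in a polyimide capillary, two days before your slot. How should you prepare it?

Your washes, like the iron or the overnight incubation, have an opportunity to alter the specimen. Any larger crystals they create would scatter convincingly and inflate your diameter. No shared chemistry is implied, and for CdSe this is a suspicion drawn from the related sulfide.

Oleate-capped CdS clusters can partly turn into quantum dots during purification, so we recommend phenylacetate from the outset for those powders. Its advantage is unexplained, and results differ between laboratories. CdS powders also change isomer with temperature alone, in one direction at 15 °C and the other at 50 °C.

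For your selenide, try a small phenylacetate batch first. Record absorption before washing, after every wash and after drying, and accept the route only if the peak neither moves nor broadens and nothing appears at longer wavelengths. Hold portions for two days at your proposed storage and measurement temperatures, then check again. Dry, deliver and measure the real batch at temperatures that pass, and take a final spectrum after scattering.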